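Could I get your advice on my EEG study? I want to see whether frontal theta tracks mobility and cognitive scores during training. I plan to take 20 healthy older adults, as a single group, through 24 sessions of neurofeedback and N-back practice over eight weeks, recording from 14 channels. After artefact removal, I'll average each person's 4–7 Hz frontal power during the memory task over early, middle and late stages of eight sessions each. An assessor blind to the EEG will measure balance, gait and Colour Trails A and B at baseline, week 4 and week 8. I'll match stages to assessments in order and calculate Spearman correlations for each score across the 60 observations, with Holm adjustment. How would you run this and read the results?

The first thing I'd look at is what the 60 observations represent. Each person contributes three, and both theta and performance tend to be stable within people. If each has a within-person correlation of roughly 0.7, your effective sample is nearer 30. A Spearman coefficient of about 0.25 reaches unadjusted significance with 60 independent points, whereas you need about 0.36 with 30 and 0.45 with 20. That gap covers plausible effects, and Holm cannot repair p values that are already too small. Pooling also confuses people with higher theta scoring better with people improving as their theta rises.

Time matters too. Neurofeedback may raise theta while repeated testing improves Colour Trails and balance. Practice gains could easily rival any training effect over eight weeks, creating a correlation without a direct link.

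I'd keep the data collection but replace the pooled correlations. For each score, fit a mixed model with a random intercept for participant, stage as a factor, and theta split into each person's mean and their deviation from it. Apply Holm to the deviation coefficients and report confidence intervals. If possible, use task EEG recorded close to each assessment, since your early average covers training that follows baseline.

A clear deviation effect would mean that theta tracks performance within people beyond the shared time trend. A pooled correlation alone would not show that. With 20 people, expect wide intervals and treat null results as inconclusive. Attributing improvement to neurofeedback would require a sham group.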